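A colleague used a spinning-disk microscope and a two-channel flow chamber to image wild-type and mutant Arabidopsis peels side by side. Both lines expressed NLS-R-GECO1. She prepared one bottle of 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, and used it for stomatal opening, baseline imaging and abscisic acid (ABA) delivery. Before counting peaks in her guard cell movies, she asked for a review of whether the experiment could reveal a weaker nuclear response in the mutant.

The side-by-side design is useful, but she should record again with CaCl₂ omitted from the imaging buffer. Even alongside 50 mM KCl, 20 µM CaCl₂ can make guard cell nuclei fluctuate repeatedly. ABA responses are also irregular, so the two are hard to separate afterward. The background adds peaks and raises baseline fluorescence, which shrinks normalized amplitudes. A mutant that responds poorly to ABA may still fluctuate in this buffer and so resemble wild type.

She should proceed as follows.

1. Validate the change first, since its support comes from a single laboratory and sensor. Compare buffers with and without calcium over the whole recording time, including a vehicle-only switch. If traces without calcium are not flat, look for focus drift or carryover in the channels. Confirm that wild type still responds to ABA.
2. Open stomata in the original, complete buffer for three hours in light.
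3. Perfuse both channels with 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15. A chelator is unnecessary. Avoid leaving mounted peels waiting, as lengthy calcium withdrawal could blunt their responses.
4. Image every ten seconds for five minutes to obtain the baseline.
5. Apply 20 µM ABA in that same solution and record for 45 minutes. Returning to opening buffer here would introduce calcium as a second stimulus.
6. End with 100 mM CaCl₂ for five minutes to establish that silent nuclei contain working sensor.
7. For each nucleus, calculate y = (F − F₀)/F₀, where F is fluorescence and F₀ is its mean over the 30 baseline frames. Score rises and falls of at least 0.5 as peaks, after checking that threshold against this microscope's noise.
8. Compare genotypes by area under the curve as well as peak count, adding up (y₁ + y₂)(t₂ − t₁)/2 across successive frames, where t is time.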